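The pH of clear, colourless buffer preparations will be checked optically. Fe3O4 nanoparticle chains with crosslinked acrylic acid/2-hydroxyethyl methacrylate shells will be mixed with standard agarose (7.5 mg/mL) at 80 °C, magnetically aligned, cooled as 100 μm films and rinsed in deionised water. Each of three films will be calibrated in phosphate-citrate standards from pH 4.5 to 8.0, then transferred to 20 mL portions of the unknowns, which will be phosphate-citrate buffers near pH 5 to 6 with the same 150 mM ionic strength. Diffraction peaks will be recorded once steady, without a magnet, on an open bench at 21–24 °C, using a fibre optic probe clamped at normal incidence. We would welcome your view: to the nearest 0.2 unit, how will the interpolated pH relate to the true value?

The peak reports particle spacing, set by ionisation of the acrylic acid shells. Heating, agarose embedding and magnetic alignment could alter the starting spacing or response range, but all precede each film's own calibration. The set gel holds the orientation without a magnet, and the clamped probe fixes the angle.

Citrate and phosphate bind iron oxide, and citrate can dissolve it. An error would require enough loss to alter the chains between calibration and measurement, which is unlikely for coated particles during brief exposures at room temperature and these mild pH values. Prolonged storage in the buffer would be a different matter.

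Rinse water, carried-over standard and the shells' own acid groups could shift the sample pH. However, a square centimetre of film holds only about 10 µL, against 20 mL of well-buffered solution, so the effect is negligible. Matching buffer type and ionic strength removes the main swelling bias, while a 3 °C range and atmospheric carbon dioxide should contribute only hundredths of a unit.

The interpolated pH should therefore agree with the true value to within about 0.2 unit, with no appreciable systematic offset. The pH 5 to 6 range lies in the responsive part of the calibration curve.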